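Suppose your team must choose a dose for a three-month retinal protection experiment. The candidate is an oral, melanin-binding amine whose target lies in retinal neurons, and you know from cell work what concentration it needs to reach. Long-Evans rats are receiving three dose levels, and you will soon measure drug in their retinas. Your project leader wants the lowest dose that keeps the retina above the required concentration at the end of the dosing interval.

Fix those eyes in formalin for 90 minutes before you take the retinas out. Your choice of dose depends on it, because a fresh or thawed retina tends to carry away pigment from the retinal pigment epithelium and choroid, the RPE-choroid, where this drug accumulates.

Here is the arithmetic. Measured over true concentration equals 1 + f(R − 1), where f is the contaminating mass fraction and R is the RPE-choroid to retina concentration ratio. Put in 2% and 100, and you read three times too high. You could spend three months giving a third of the dose you need.

Begin with your solvent. Incubate 1 µM drug with 1 mg/mL melanin for two hours, spin it down, and see what you can extract from the pellet. If 4:1 ethanol:water does poorly, try adding 100 mM ammonium hydroxide.

Right after euthanasia, take the fluids with the eye still in its socket, so that it keeps its shape. Draw about 10 µL of aqueous with a 30G syringe. Make a 20G puncture 2 mm behind the limbus, collect about 6 µL of vitreous by glass capillary, and freeze both.

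Now remove and trim the eye, and give it its 90 minutes in 2 mL of 10% neutral buffered formalin at room temperature. Stop early and it stays soft, while running late makes it brittle. Blot it, cut around the limbus, and take out the cornea, iris-ciliary body and lens. Quarter the cup, clear the vitreous, and release the retina at the nerve and ora serrata. Pick away specks and reject badly pigmented pieces. Peel off the RPE-choroid without ciliary remnants, and weigh everything. Verify separation by histology, since absorbance misses contamination below about 1%.

Won't the drug wash out? In pigmented eyes, surprisingly little seems to, but few drugs have been checked. Compare fixed and fresh fellow eyes with the posterior layers pooled, remembering that this cannot reveal shifts between layers. Then choose your dose.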